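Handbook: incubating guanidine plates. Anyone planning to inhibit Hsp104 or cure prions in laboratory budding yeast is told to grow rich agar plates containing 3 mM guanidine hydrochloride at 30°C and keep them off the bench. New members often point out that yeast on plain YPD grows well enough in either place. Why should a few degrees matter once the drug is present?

At about 22°C this dose inhibits even wild-type colonies and can stop them forming, while at 30°C it barely affects them. The cause is unsettled: guanidine may inhibit ergosterol synthesis, or cold cells may accumulate more drug. Poor uptake of auxotrophic nutrients doesn't explain it.

1. Pour YPD with and without 3 mM guanidine, so each strain has a baseline.
2. Spot dilutions of wild type and test strains on both, to separate general inhibition from mutant defects.
3. Incubate everything together at 30°C, which helps whichever cause is right.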